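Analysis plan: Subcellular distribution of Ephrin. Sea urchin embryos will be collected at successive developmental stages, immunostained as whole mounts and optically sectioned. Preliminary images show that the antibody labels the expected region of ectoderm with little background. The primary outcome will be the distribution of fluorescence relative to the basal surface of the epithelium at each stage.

All analyzed embryos will be drained of seawater and fixed for 20 minutes in PEM (100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8) containing 4% formaldehyde. This cytoskeleton-stabilizing mixture retains the basal cytonemes that bear most Ephrin signal. Material fixed in methanol, or in seawater or ordinary buffered formaldehyde, will be excluded however well its ectoderm stains, because losing cytonemes falsely confines the ligand to cell bodies. The concentrations are provisional until phalloidin confirms preservation. Intensity profiles will cover at least 15 µm of blastocoel.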